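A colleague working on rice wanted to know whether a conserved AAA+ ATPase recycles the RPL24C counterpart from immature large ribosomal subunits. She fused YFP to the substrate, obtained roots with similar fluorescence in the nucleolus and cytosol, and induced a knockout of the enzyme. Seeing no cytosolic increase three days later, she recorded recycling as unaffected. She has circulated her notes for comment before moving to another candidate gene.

These images do not justify dropping the gene. The reporter filled the cytosol before the knockout, and its brightness there includes both free and subunit-bound molecules. Loss of the former can conceal accumulation of the latter. In Arabidopsis, where the baseline looks similar, cytosolic RPL24C-YFP actually declines when the protein is stuck on particles.

She should follow a factor that is scarce in the cytosol until this step fails. The first choice is the rice counterpart of NOG1-1, with YFP on its N terminus. BUD20-YFP is a less well supported alternative. In yeast, both factors remain aboard until Rlp24, the RPL24C equivalent, has been removed.

Before committing, she should look at uninduced roots and accept the fusion only if it is nucleolar with little cytosolic signal. She should also check that it shuttles by looking for nuclear retention after leptomycin B, starting at the 10 µg/mL used for Arabidopsis seedlings.

She can then compare induced and control meristems at roughly three days under the same acquisition settings. A second fluorescent tag on the ATPase would reveal which cells have lost it. The deciding measurement is an increase in mean cytosolic intensity minus background. She may add (cytosol − background)/(nucleus − background), remembering that a weaker nucleus is enough to raise it.

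A positive image still needs biochemical support, because this reporter could respond to other faults in maturation. She should isolate cytosolic 60S material from induced and control callus on sucrose gradients, trying day six first. Mass spectrometry, normalized to total signal, should show more of the RPL24C, NOG1-1 and BUD20 counterparts if recycling is blocked.

The approach rests on limited Arabidopsis imaging and a release order borrowed from yeast. She will need to check the timing in rice and define a positive response from her own control variation.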